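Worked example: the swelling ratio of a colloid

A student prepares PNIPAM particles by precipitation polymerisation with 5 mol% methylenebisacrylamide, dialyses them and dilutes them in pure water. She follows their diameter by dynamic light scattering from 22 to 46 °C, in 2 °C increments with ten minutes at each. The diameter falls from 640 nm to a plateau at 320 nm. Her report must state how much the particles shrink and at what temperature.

Begin by asking whether the material has a single size at each temperature. Particles of uncrosslinked PNIPAM need not, because their chains can regroup as they pass through the transition. Faster heating leaves them smaller, and in water a long hold does not remove the difference. Their shrinkage has to be measured by a direct cold-to-hot jump at a stated rate, since gradual warming can conceal most of it.

This preparation, however, contains methylenebisacrylamide, which ties the chains into a covalent network. Each particle is a microgel that expels water while remaining intact, and it generally settles at an equilibrium size. The student's stepped programme is appropriate, and she can analyse it as it stands.

The diameter reduction is 100 × (1 − hot diameter/cold diameter), or 100 × (1 − 320/640) = 50%. The hydrodynamic volume therefore falls to one eighth of its cold value. To find the transition, she should plot diameter against temperature and take the point of steepest descent. Her report should also give the medium, temperature programme and distribution weighting.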